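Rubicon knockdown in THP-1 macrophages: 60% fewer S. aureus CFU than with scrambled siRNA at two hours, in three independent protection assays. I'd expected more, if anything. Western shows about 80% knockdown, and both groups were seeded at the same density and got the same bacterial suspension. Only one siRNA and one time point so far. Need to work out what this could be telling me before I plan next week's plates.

My best bet is that fewer bacteria got in, or fewer macrophages remained to be lysed. Losing Rubicon should impair LC3-associated phagocytosis and killing, but one count at two hours mixes uptake, killing and host cell survival.

I'll check cell number first, because equal seeding doesn't guarantee equal numbers after transfection and washing. Infection could also be damaging the knockdown cells and letting gentamicin in. An off-target effect could cause any of this, and three repeats with one siRNA don't exclude it. Better killing remains possible, since Rubicon also restrains autophagosome and endosome maturation.

Next week I'll run scrambled, the current siRNA and an independent one. I'll spin the bacteria on, allow 20 minutes for uptake, and take a baseline after 20 minutes of gentamicin, then sample at two and four hours. Parallel wells will give nuclear counts and LDH release, plus inside/outside staining to measure uptake directly.

If the gap disappears per cell, it's cell loss. Fewer bacteria at baseline with parallel curves means uptake, while equal baselines and a steeper fall suggest killing, provided LDH is similar. If the second siRNA knocks down equally well without the phenotype, I'll suspect an off-target effect and settle it with an siRNA-resistant rescue or a knockout.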